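A modeller would take it for granted that sampling real and simulated data by the same rule is fair. My reading on grid cells, the neurons that map position, says otherwise. Their doughnut-shaped activity pattern favours recordings when the busiest moments are selected, but simple simulations when moments are drawn randomly. Brain rhythms probably explain the difference.

I've also been reading about sensors made from short DNA strands that refold around a target. A strand that looks useless at one temperature can work well at another, probably because its resting shape changes. The mechanisms are unrelated, but each time an apparently neutral choice takes sides.

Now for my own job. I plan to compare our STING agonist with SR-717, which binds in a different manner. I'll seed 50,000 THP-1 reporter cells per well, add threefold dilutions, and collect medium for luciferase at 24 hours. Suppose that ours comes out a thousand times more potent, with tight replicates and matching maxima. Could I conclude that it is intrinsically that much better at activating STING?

I too would be viewing different candidates through a single choice. My collection hour corresponds to the sampling rule or the sensor's temperature. Luciferase builds up, and a slow agonist can continue to gain apparent potency when a quick one has almost finished. If ours is slower, its lead might be only tens of times at 8 hours, and I'd be overselling it. If ours is quicker, its early lead could be greater. Tight replicates wouldn't distinguish these possibilities.

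So I could claim a thousandfold only at 24 hours, because the ratio can depend heavily on when I read it. Before interpreting it, I'll run matched full curves at 8 and 24 hours, wide enough for a hundredfold shift, and add times if the ratio changes. I'll also blot phosphorylated STING against a loading control at 1, 2, 4 and 6 hours, using each compound's 8-hour EC80. I'll leave the cause of any lag open, and put the collection time beside every ratio.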